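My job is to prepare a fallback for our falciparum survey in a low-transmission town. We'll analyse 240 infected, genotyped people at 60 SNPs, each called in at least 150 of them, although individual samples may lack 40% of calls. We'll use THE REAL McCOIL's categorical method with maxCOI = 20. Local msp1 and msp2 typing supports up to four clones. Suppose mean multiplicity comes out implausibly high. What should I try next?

People will blame too few infections, but 150 per locus is far above the default minimum of 20.

I'm more interested in the gap between what we permit and what we expect. When weakly informed estimates have a long way to roam, a handful can go far astray and drag an average with them, perhaps through poor convergence or errors in jointly fitted quantities.

Our incomplete samples are candidates, and we could mistake their inflation for rising transmission.

Simulations show that a roomy maxCOI can hand very high values to single clones lacking any heterozygous call, particularly when missing or minor-allele calls abound. Before regenotyping anything, I'll sort by estimate and inspect those call fractions. Then I'll refit with maxCOI = 4 and M0 = 2, and try other caps and starts. The mean may fall simply because I capped it, so I'll judge individuals: homozygous samples that jump are artifacts, while strongly heterozygous ones stuck at four may need a higher cap.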